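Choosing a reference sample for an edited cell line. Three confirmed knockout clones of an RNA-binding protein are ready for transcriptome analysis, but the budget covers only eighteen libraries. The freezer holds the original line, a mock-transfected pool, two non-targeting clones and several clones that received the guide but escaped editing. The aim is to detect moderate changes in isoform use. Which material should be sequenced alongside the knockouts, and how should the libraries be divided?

Sequence three clones that received the guide but escaped editing, alongside the three knockouts, with three independent cultures each. These controls share the knockouts' transfection and cloning history, whereas the original line and mock pool would confound gene loss with cloning.

First confirm intact alleles, since a large deletion can masquerade as wild type by PCR. Also blot each control against a dilution series of the original line's lysate and keep those near its protein level, because even an unedited clone may express too little to reveal moderate changes. If fewer than three pass, fill in with non-targeting clones that pass the same blot. If six pass, six controls and three knockouts in duplicate is a stronger design, because extra clones add more power than extra cultures.

Treat the clone as the biological replicate, and balance genotypes across batches. For moderate isoform changes, aim for 50 to 60 million stranded read pairs per library, at 100 bases or longer.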